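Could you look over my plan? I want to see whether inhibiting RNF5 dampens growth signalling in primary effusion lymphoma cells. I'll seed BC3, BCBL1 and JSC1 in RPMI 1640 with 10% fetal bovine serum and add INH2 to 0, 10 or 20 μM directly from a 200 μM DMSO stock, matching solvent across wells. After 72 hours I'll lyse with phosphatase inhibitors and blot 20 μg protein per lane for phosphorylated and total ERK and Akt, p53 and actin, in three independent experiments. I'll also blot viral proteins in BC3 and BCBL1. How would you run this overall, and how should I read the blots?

Let's start with what goes into each well. Reaching 20 μM from a 200 μM stock is a tenfold dilution, so we get 10% DMSO. Because we match solvent, every well gets 10%, including the control. Lymphoma cells generally tolerate about 0.1 to 0.5% for three days, so we are at least twentyfold too high. Matching cannot rescue a comparison in which all the cultures are dying, and loading 20 μg would just give us equal amounts of damaged material.

Once we fix that, could INH2 itself lower signalling through general toxicity? Over 72 hours it could, although modest growth slowing is also what we would expect from the intended effect. We should worry if phosphorylation falls only alongside substantial death and loss of total proteins.

As written, we should expect widespread death and uninterpretable blots even at zero inhibitor. We need a 20 mM stock, solubility permitting, so that 1 μL per mL gives 20 μM, with every well matched at 0.1% DMSO. Then we add a medium-only control, viable counts, cleaved PARP and an early harvest at 6 to 24 hours. We read phospho-ERK and phospho-Akt against their totals, and p53 and viral proteins against actin. A dose-dependent fall in the phosphorylation ratios while cells remain viable supports dampened signalling, whereas a rise in p53 alone could just be stress. Reproducing the pattern with RNF5 knockdown would tie it to the ligase.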